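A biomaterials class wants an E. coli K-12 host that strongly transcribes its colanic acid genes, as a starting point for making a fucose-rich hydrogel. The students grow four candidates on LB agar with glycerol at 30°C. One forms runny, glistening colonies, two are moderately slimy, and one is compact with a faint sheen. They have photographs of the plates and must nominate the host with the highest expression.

**1. What would a quick vote for the runny candidate get wrong?**

It would treat slime as a measure of transcription. Runny colonies can mainly reflect polymer released from cells. The compact candidate could keep its polymer anchored and express the genes far more strongly, so the photographs leave the order undetermined.

**2. How should the students choose?**

They should grow matching broth cultures and measure *wza* by RT-qPCR in exponential and stationary phases, normalizing to 16S rRNA and then to the parent. Before harvesting, they should spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. A ratio well above the parent's warns that encapsulated cells may be staying suspended. Those cells must be included in the RNA extraction.

**3. Could they simply nominate the compact candidate?**

No, because it might really make little capsule. Evidence linking strong activation to anchoring is thin, and causation is unproven. Only their own expression measurements can settle the choice.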